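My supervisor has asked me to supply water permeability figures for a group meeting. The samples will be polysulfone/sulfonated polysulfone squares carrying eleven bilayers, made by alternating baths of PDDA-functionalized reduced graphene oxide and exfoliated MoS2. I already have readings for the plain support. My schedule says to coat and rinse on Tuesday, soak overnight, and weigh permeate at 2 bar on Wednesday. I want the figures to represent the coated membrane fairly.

Permeability figures come from water crossing the entire square, including any spots that have lost their coating. Soaking a never-dried film can create such spots and flatter my numbers. I will therefore put Tuesday's rinsed squares at 60 °C for 10 minutes before the soak, leaving the support damp enough to stay permeable. Since my polycation is a nanosheet, I expect to give up only a fifth or so. The adhesion evidence is slim, so on Wednesday I will look for floating film and verify polyethylene glycol rejection before reporting anything.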